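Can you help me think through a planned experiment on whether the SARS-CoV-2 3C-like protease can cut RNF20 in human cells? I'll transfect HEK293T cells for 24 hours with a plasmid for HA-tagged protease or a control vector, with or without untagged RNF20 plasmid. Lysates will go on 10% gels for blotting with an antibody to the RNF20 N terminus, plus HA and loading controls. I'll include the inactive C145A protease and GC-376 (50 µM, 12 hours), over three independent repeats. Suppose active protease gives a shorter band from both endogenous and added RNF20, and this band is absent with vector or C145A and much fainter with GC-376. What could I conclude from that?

A shorter band recognised by the N-terminal antibody is what cleavage of RNF20 should produce. Its absence with C145A ties it to catalytic activity, provided the HA blot shows comparable expression, and suppression by GC-376 supports that independently. A faint residual band is expected, because fragment made before the drug was added can persist.

Plasmid expression could produce protease levels or locations unlike those in infection. That would matter for a claim about infected cells, but the question here is whether cleavage can occur in human cells. The endogenous fragment also shows that excess RNF20 is unnecessary.

Alternatively, the protease might activate a host enzyme, such as a caspase, that makes the cut. These controls do not strictly exclude that route, but direct cleavage is the simpler reading, particularly if the fragment size fits a Leu-Gln site followed by a small residue.

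The result would support the conclusion that the 3C-like protease causes cleavage of both endogenous and added RNF20 in HEK293T cells, through its catalytic activity and most likely directly. Mutating the candidate glutamine and testing purified proteins would establish the site and directness. Cleavage during infection and its functional effects remain separate questions.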